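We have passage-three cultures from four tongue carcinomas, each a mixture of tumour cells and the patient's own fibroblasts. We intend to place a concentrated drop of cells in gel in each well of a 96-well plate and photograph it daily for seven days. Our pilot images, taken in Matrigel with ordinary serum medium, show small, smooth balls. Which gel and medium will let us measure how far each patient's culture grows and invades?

Start from what the camera records. An outline expands when cells grow or migrate, and shrinks when they die or the gel draws inward. Area therefore reports growth and invasion only while the gel stays still.

Collagen I is the obvious way to encourage invasion, but it activates fibroblasts and gives them fibres to pull on. A dense spot concentrates that pull, which can destroy the gel in about five days. No safe dose is established. It follows that the gel should be pure Matrigel and the invasion signal must come from the medium. Endothelial medium supplies growth factors, while fibroblast-conditioned medium helps sustain the fibroblasts, which simply lowering serum would fail to do.

1. Grow cancer-associated fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Collect and centrifuge their medium, filter at 0.22 µm, pool and store at −80°C.
2. Combine it 1:1 with complete Endothelial Cell Growth Medium 2.
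3. Let 30 µL of 4 mg/mL Matrigel set in each well for two hours.
4. Add another 10 µL and, before it sets, inject 5,000 cells in 5 µL centrally. Dispersed cells form small, slow-growing structures.
5. Feed with the mixture. Renewal every two to three days is sensible but untested.
6. Record area and complexity. A circle has perimeter² = 4π × area, so perimeter²/(4π × area) starts at one and rises with irregularity.
7. Stain for E-cadherin and vimentin to confirm that both populations remain. Double-positive cells suggest partial epithelial–mesenchymal transition, so exclude them from fibroblast counts.

Support for this recipe is limited and largely qualitative. Test the assumption of a stationary gel by following untreated wells from every patient to day seven, looking for retraction from day five and for fibroblasts spreading on the plate bottom.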